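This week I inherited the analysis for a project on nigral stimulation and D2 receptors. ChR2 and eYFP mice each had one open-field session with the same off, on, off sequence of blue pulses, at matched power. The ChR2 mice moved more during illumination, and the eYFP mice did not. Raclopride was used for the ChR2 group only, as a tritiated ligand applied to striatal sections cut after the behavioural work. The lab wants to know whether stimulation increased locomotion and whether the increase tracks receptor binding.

Seeing raclopride listed for only one group makes me check when it was used. If mice are tested under a drug that dampens activity, their response to visible light can change, and undrugged controls no longer show what the light alone does. In that case I would need eYFP mice given the same drug and illumination.

Here the raclopride went onto tissue sections. Every mouse was drug-free in the arena, so the existing controls were in the same state as the opsin animals, and the ordinary comparison holds. No extra group is needed.

I will take light-on minus baseline distance per minute for each mouse, then estimate the difference between the ChR2 and eYFP means with a confidence interval. If it is reliably positive, I will report that stimulation increased locomotion. After that, I will plot each ChR2 animal's change against its specific binding and give the correlation with its interval. I will describe any relationship as an association, since nobody manipulated the receptors during behaviour.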